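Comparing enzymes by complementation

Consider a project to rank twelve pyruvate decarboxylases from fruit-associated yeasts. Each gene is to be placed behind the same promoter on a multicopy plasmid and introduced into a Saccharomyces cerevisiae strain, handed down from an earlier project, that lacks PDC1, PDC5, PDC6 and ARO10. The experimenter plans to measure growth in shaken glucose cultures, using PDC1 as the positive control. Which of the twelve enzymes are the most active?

The positive control needs a reference of its own. In an inherited host with several deletions, even the native gene may restore only about a third of the wild-type rate. Enzymes that differ about 30-fold in activity can then support nearly identical growth, and a feeble candidate appears to equal PDC1. An unidentified defect in the strain background is the probable explanation, though poor maintenance or tolerance of the plasmid has not been excluded.

Begin, therefore, with four strains: the wild-type parent, and the deletion host carrying empty vector, PDC1 or a decarboxylase known to be weak but functional. Grow replicates in the medium intended for the screen, and obtain each rate from the exponential part of the curve. The empty vector defines failure to rescue, the parent defines full recovery, and the weak enzyme shows whether activity differences are visible.

Next, ask whether PDC1 restores most of the parent's rate, for which about 70% can suffice, and whether it clearly outgrows the weak enzyme. If both are true, keep the host, whatever its history. If the outcome is intermediate, confirm any ranking with activity assays. If the two rescues grow alike, growth in this host cannot rank the candidates. The comparison exposes the fault but does not explain it.

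When a host fails, prepare extracts and compare activity per milligram of protein, which reveals the differences that growth conceals. Where a growth ranking is essential and native rescue is far below wild type, make the required deletions afresh with Cas9 in a healthy parent, then repeat the four-strain comparison. This has succeeded in practice, although other strain changes may share the credit and it has not been weighed against alternative remedies. Where rebuilding is expensive, try single integrated gene copies in the old host and repeat the comparison there.

Even a good host gives only a loose relation between growth and activity. Use it to draw up a shortlist, and choose the final enzyme by measuring its activity and the desired product.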